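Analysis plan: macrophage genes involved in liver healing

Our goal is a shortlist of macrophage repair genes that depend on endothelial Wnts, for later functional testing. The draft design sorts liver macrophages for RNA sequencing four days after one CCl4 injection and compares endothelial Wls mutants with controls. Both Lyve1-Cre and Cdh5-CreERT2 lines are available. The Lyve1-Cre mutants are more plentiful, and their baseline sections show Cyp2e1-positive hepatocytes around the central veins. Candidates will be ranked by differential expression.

Use the Cdh5-CreERT2 line, and start three consecutive daily tamoxifen doses only after CCl4 has been given. Mice already lacking endothelial Wls can have no detectable necrosis or macrophage infiltrate, despite their remaining Cyp2e1. Sequencing them would compare resting macrophages with those responding to damage, filling the shortlist with general injury genes.

Cre-only controls will follow the same schedule, and both genotypes will also receive tamoxifen without CCl4. Libraries will be prepared once the dosed groups show similar day 2 ALT/AST rises, supported by day 4 histology and perivenous F4/80 staining. If initial injury differs, expression changes will not be attributed solely to repair.

Genes will be ranked on the log scale by the interaction: (dosed mutant − undosed mutant) − (dosed control − undosed control).

Support for Wls protection is modest, so any use of the Lyve1-Cre animals will begin with a pilot that includes sampling before day 2. Additional zonation mutants will need their own injury measurements, because weakened pericentral markers can also accompany reduced or unchanged damage.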